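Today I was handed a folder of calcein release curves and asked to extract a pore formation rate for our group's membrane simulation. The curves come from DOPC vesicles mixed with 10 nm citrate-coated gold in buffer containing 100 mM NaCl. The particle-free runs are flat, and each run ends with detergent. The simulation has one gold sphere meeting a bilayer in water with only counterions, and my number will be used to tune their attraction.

These curves include salt that the simulation lacks. In low salt, such gold bends phosphocholine membranes with negligible leakage, so I could tune the model to make pores that should not form. The flat controls cannot exclude gold and NaCl acting together.

I need one vesicle batch run with and without gold in both saline and equally osmolar sucrose, at the same pH, buffer and dose. I will calculate fractional release as (F − Fblank)/(Fdetergent − Fblank) within each medium. If only saline gives release, my low-salt target is a membrane that stays sealed.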